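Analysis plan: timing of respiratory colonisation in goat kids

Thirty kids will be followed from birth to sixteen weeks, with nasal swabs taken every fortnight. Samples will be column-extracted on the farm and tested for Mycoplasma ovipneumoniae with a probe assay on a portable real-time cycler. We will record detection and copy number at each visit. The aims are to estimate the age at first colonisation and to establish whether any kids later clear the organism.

Each reading arises from both the bacteria collected and the mucus, debris and host cells collected with them. Inhibition can persist through the column and vary between visits, mimicking late colonisation or clearance.

All extracts will therefore be run undiluted and at 1:10, with specific amplification in either defining detection. Under strong inhibition, dilution can yield several times more positive visits. We will compare the numbers detected only diluted and only undiluted, and flag pairs whose diluted Cq minus undiluted Cq falls clearly below 3.3. For inhibited samples, copy number will be the diluted estimate multiplied by ten, with a spiked control to check for residual inhibition.

Colonisation and clearance will be judged from added nasopharyngeal swabs wherever kids are large enough, because these tend to hold more target and less background DNA, and to inhibit less. Nasal series will describe shedding only, as they may miss most carriers despite dilution.

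Support comes from limited dye-assay work in sheep. If early visits show shifts near 3.3 and no rescued samples, we will continue undiluted.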